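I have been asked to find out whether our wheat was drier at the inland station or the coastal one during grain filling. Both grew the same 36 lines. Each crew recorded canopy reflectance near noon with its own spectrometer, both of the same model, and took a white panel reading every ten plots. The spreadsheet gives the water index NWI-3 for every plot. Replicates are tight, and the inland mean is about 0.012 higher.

Before calling that drought, I need to know which mirrors and grating each unit contains, because station and instrument change together. Different optics can offset NWI-3 = (R970 − R880)/(R970 + R880) despite white referencing. A 2% error in the band ratio gives about 0.01, nearly my whole gap, and replicates would share it. Evidence on such offsets is thin, so I must measure ours.

I'll bring both units to one field and read wet through dry plots simultaneously, matching height, field of view, panel and smoothing. Then I'll plot d = coastal unit − inland unit against each pair's mean. If it is flat, I'll add mean d to the inland data. If it slopes, I'll convert with Deming regression. Corrected differences on fresh plots, preferably from another day, should center on zero. The station gap counts only if it exceeds the combined calibration and sampling uncertainty.

If pairing is impossible, I'll rank lines within each session and report that deciding between stations needs independent evidence, such as leaf water potential.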